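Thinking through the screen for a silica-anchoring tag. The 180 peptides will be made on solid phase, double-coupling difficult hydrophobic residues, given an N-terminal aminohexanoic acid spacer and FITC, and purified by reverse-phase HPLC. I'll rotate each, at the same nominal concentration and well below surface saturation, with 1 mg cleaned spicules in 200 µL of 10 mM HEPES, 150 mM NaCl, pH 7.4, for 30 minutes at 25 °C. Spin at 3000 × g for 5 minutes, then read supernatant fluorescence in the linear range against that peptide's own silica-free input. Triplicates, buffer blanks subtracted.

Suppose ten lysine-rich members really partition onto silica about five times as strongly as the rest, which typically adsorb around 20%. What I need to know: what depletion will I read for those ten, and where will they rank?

I first need to convert partitioning into depletion. At 20% adsorbed, the bound-to-free ratio is 0.25. Five times that is 1.25, so the bound fraction is 1.25/2.25, or about 56%. Surface sites are in excess, 30 minutes of mixing should be ample for short peptides, and dense spicules will pellet easily.

Could preparation quality reorder that? Each peptide is divided by its own input, so differences in brightness or labelling yield cancel, and unlabelled peptide hardly competes below saturation. Nonbinding fluorescent contamination would matter, but it would need to supply about 64% of the signal to pull 56% down to 20%. After HPLC I would expect roughly 5% or less, which still gives about 53%.

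Hydrophobic peptides might also stick to tubes or pellet as aggregates. An ordinary member would need to lose roughly half its material that way to rival the ten. That seems unlikely beyond an occasional outlier, and rotating and spinning the silica-free sample identically accounts for it.

I expect about 55% depletion for the ten, leaving about 45% of input fluorescence against 80% for typical members. They should rank at or very near the top, with fivefold stronger partitioning appearing as roughly 2.8-fold greater depletion.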